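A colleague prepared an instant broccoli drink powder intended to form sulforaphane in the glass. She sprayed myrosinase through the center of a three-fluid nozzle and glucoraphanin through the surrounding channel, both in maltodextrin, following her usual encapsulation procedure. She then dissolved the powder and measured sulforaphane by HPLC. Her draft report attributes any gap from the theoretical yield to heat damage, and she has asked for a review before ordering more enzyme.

Blaming heat could mistake spent substrate for damaged enzyme. A droplet's core dries last, so myrosinase placed there remains able to work while the much smaller glucoraphanin diffuses toward it. Product formed that early may degrade before anyone mixes the drink, and extra enzyme cannot replace it.

She should make another batch with glucoraphanin in the center and myrosinase around it, changing nothing else. A large protein tends to collect at the surface, which solidifies first, so this arrangement should help keep the reactants apart.

She should then let both powders convert fully in water and compare them with a matched blend of separately dried enzyme and substrate. Any low sample gets fresh myrosinase. A rise means active enzyme was limiting, while no rise points to substrate already lost.

With garlic alliinase, putting the enzyme inside sacrifices upwards of a fifth of the yield. The diffusion explanation is unconfirmed, and myrosinase may react more slowly or suffer more at the surface, so her own comparison should decide the arrangement before she orders anything.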